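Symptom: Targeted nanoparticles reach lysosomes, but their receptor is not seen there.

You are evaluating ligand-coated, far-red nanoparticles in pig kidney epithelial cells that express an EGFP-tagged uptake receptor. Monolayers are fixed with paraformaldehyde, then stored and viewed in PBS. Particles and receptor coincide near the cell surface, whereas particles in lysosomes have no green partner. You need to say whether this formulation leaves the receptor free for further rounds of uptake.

**Possible causes**

The receptor may have recycled, its tag may have been digested, or the tag may be present but dark. Check the last possibility first. Lysosomal acidity dims EGFP tenfold or more, and fixed cells stored in neutral buffer can still conceal it. Further PBS washes are therefore no substitute for permeabilization.

**Procedure**

1. Prepare matched monolayers, including particle-free and untransfected controls. Before adding particles, mark lysosomes with a one-hour dextran pulse and a six-hour chase. Use fixable dextran so that it stays in place.
2. After uptake, fix for 15 minutes in 3.4–4% paraformaldehyde.
3. Permeabilize half the monolayers for 20 minutes at room temperature with saponin at 0.25 mg/mL in neutral PBS. This is the decisive step. Keep the rest in plain PBS.
4. Stain the permeabilized half for LAMP-1, then view everything in neutral buffer without altering acquisition or display settings.
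5. Subtract background and compare EGFP in dextran-positive compartments. Use dextran for both halves, since LAMP-1 also marks late endosomes and could create an apparent gain.

**If green signal appears**

The tag was delivered and masked, so the original images overstated receptor escape. Consult the particle-free control to see whether the formulation causes that delivery.

**If it does not appear**

Try anti-receptor staining and repeat with lysosomal protease inhibitors. Write "not detected" and give the permeabilization conditions.

**In either case**

Track total receptor across 24 hours by immunoblot or flow cytometry, choosing a probe that does not compete with the targeting ligand. Loss favours degradation, although delivery can occur without net loss.

**Cautions**

This remedy rests on slight, qualitative evidence, and residual acid has not been confirmed as the mechanism. Let your matched monolayers decide whether it applies. For live tracking, choose an acid-tolerant tag such as mCherry.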